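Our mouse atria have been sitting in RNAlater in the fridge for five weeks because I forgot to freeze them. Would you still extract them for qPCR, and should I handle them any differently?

Yes, I'd extract them. The usual guidance for RNAlater is up to a month at 4 °C, and five weeks is only just beyond that. Mouse atria are thin enough to soak through quickly, so if they went in fresh and stayed submerged, they should be fine for qPCR. Extract now or move them to −20 °C until you can.

The main challenge is that they are small and fibrous, and RNAlater makes them tougher.

1. Lift each one out, blot off the liquid and remove any crystals, since salt carryover interferes with extraction. Trim off any fat or ventricle.

2. Put it straight into lysis buffer and homogenise thoroughly. With a steel bead, two rounds of two minutes at 20 to 25 Hz is a good start.

3. Use a fibrous tissue column kit with proteinase K, which stops contractile proteins from reducing the yield. TRIzol also works well, with about 10 µg of glycogen to help you see the pellet.

4. Treat with DNase and elute in a small volume, about 30 µl for a mini column or 14 µl for a micro.

5. Check integrity on a Bioanalyzer or TapeStation, starting with your least precious sample before committing the rest. A RIN of 7 or above needs no special handling. At 5 to 7, use random hexamers and amplicons of about 70 to 120 bp.

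If A260/230 is low, residual salt is the likeliest reason, and an extra wash with the ethanol-based column buffer usually helps.

The one thing I'd check in the design is whether these will be compared with atria that were frozen promptly. If all groups sat in the fridge together, carry on. If only one group did, storage is confounded with treatment, so confirm that RINs and the Cqs of two or three reference genes are similar at equal RNA input before trusting small differences.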